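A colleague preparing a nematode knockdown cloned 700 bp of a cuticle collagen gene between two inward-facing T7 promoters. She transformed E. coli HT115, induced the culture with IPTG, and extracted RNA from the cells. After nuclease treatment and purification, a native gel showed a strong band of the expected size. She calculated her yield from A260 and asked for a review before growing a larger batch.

Her construct is suitable, and she should go ahead. Inward-facing promoters are a concern when both strands are transcribed together in vitro. In that setting they give severalfold less dsRNA than outward-facing promoters with separate target copies, probably because opposing polymerases interfere.

Her RNA is made inside E. coli, where that penalty does not carry over to a target this long. At about 400 bp and above, the inward-facing layout tends to do somewhat better in cells, by up to about twofold. The outward-facing layout becomes attractive there for very short targets, around 120 bp. Rebuilding her 700 bp construct would add a troublesome repeat and could lower the yield.

She was also right to measure after removing DNA and unpaired RNA. Her yield in micrograms is A260 × 46.5 × dilution factor × volume in mL. She should multiply this by the full-length fraction on the gel and divide by the pilot culture volume. That figure will size the larger batch, which she should check again because growth and induction can change with scale.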